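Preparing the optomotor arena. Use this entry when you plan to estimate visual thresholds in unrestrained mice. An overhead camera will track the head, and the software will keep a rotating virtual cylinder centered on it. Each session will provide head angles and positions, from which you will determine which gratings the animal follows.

Mice appear agitated by rapid cylinder shifts, and their responses sometimes generate further shifts. Speed itself is the probable trigger, but tracking jumps remain an alternative.

1. Apply a moving average to the centering position, because it cushions either disturbance.
2. Exclude stripe rotation and scoring angles, so that neither is blurred.
3. Extend the window until the feedback ceases, using live animals because recordings cannot respond. Twenty frames is workable, depending on frame rate.
4. Save the shortest sufficient window for all groups, since extra lag makes spatial frequency less accurate.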